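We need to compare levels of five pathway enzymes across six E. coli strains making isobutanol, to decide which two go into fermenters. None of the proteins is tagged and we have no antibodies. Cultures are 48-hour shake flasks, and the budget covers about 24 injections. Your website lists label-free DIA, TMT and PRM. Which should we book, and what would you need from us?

Book label-free DIA, with four biological replicates per strain in randomized order, or three if QC runs count toward your 24 injections. It needs no tags or antibodies, usually measures overexpressed enzymes well, and also shows host stress. PRM is better if an enzyme proves scarce, while TMT adds labeling cost and can compress differences.

Send us the five protein sequences, host background, strain genotypes, medium, and each flask's OD and titer. Flag any native counterparts so we can choose distinguishing peptides. Harvest about 5 OD·mL per flask, wash twice in cold PBS, freeze, and ship on dry ice.

Take those pellets as each strain enters stationary phase, since strains that look alike earlier may diverge, and 48-hour cells may have degraded some enzyme. The best timing is uncertain, so freeze 48-hour pellets too, and submit those instead if titer is still climbing then. Choose your two strains mainly on titer and yield, using enzyme levels to break ties.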